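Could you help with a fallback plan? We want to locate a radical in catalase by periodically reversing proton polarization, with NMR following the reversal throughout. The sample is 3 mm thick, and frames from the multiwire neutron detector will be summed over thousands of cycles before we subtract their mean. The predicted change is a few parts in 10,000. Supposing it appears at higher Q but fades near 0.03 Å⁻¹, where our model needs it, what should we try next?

Most people would first suspect that the microwaves weren't reversing the polarization, but your NMR will answer that directly.

I would look at the assumption that everything varying with the cycle comes from the sample. A recording system can have a rhythm of its own, tied to the same clock. Taking away an average removes only what stays constant, and the two rhythms that remain can reinforce or cancel each other.

Your second rhythm would come from the wire detector. Where it opposed the scattering change, you would see too little signal, and might move the radical in your model to explain the gap. Longer counting would only make the gap more convincing.

Such a detector can modulate its pixels in step with the frames, probably through its readout. One known example varies by about 7 × 10⁻⁴, with the phase stepping from row to row. Even illumination should largely average this away, but beam escaping the beamstop strikes only a few pixels. Their apparent transmission change spreads along the wires and can erase a low-Q signal. Your detector's size and sign may differ.

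Next, then, reduce that leakage and run matched solvent to comparable statistics, changing nothing in the microwave cycle, trigger, framing, geometry or beamstop. Put both runs on one scale, without normalizing frames by a beam spot. Remove each cycle mean, extract the cosine and sine coefficients, and subtract the solvent's pair from the enzyme's at every Q.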